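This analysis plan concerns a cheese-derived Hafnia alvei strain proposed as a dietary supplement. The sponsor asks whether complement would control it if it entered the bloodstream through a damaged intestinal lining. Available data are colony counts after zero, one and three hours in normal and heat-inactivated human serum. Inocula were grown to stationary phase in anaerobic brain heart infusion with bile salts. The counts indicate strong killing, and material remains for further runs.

Every inoculum came from rich broth, and bile, anaerobiosis and stationary phase cannot be assumed to compensate for that. Hafnia is related to E. coli, in which growth in minimal medium can change serum killing into replication. Whether this strain behaves similarly must be tested.

We will therefore grow it and both sensitive and resistant controls in rich broth and in M9 with 0.4% glucose, using washed starters and only essential supplements. Phase-matched cells will be washed twice, adjusted to 10⁶ CFU/mL with separate optical density calibrations, and promptly mixed with nine volumes of serum. Runs will be repeated on separate days.

The endpoint is uncapped F = CFU(t)/CFU(0), reported by medium. Complement's contribution is log₁₀(F inactivated/F normal). The highest normal-serum F will govern the assessment.

The evidence that minimal medium mimics gut-grown cells is narrow. Where feasible, and especially if the media disagree, we will assay uncultured fecal bacteria from germ-free mice colonized with this strain for five days. Replication will be reported as a hazard, without implying gut escape or disease.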